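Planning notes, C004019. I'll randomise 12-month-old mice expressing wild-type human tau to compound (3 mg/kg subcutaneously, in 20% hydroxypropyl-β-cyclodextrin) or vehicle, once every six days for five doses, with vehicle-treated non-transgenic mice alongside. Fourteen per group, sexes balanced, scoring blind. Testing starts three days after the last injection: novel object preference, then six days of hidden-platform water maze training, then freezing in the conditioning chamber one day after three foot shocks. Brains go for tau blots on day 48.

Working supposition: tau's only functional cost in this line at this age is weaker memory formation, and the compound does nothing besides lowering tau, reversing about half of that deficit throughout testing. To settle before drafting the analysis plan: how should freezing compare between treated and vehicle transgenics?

The timing is the first thing I checked. With injections on days 0 to 24 and testing from day 27, conditioning falls roughly twelve days after the last dose. Tau could recover somewhat over that interval, but your supposition has the benefit lasting throughout testing. Recovery therefore matters mainly for the day 48 blots, which could understate the earlier reduction.

Next is whether three shocks could saturate freezing. To hide the benefit, even impaired transgenics would have to approach the ceiling. At ordinary intensities, three shocks give very roughly 40 to 60% contextual freezing in normal mice, which leaves room to see both a deficit and a partial rescue.

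I also considered the vehicle, because cyclodextrin can damage hearing. Assuming 5 to 10 ml/kg, you are giving 1 to 2 g/kg, below the several grams per kilogram associated with marked hearing loss in mice. All groups receive it, and recognising the chamber doesn't depend on hearing a tone.

Under your supposition, treated transgenics should freeze more than vehicle transgenics, landing about halfway towards the non-transgenic mice. As an illustration, if vehicle transgenics freeze 30% of the time and non-transgenics 50%, expect about 40% with treatment. Make treated versus vehicle transgenics the planned contrast, with non-transgenics defining the deficit. With a standard deviation of roughly 15 points, that ten-point difference would have a standard error near six, so a real half rescue could still miss significance.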